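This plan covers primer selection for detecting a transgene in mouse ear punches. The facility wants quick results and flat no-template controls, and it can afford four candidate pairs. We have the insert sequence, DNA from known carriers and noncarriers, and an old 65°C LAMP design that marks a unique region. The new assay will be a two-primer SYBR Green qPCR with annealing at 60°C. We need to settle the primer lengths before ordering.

We will order ordinary primers of about 18-24 nt, with melting temperatures matched near 60-63°C. Conventional lengths can cost speed or cleanliness in LAMP, where the F1c and B1c segments fold back within a strand and often work better when both are cut to 12-17 nt. This assay is PCR, so it has no such stems, and each primer must bind a separate strand at 60°C. We will check specificity and dimers, then select a pair with 90-110% efficiency, one melt peak and clean negative controls.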